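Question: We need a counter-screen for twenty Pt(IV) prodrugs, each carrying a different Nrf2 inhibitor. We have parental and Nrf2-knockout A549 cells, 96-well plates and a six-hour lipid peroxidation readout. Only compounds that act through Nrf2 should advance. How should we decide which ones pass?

Best answer: Your compounds rely on the cell to switch them on, and the deleted gene helps govern the chemistry that does it. Whenever those roles overlap, a drug can fall silent either because its target is gone or because little active drug appears.

Pt(IV) releases its payloads on reduction. Nrf2 loss can lower the cystine transporter SLC7A11, and restricting cystine can slow that reduction. Passing everything that goes quiet in the knockout could therefore reward compounds that are merely hard to activate. Results vary between labs, so check each candidate.

A missing response shouldn't earn a pass, even with a raised knockout baseline and room for the signal to climb. Nor can glutathione levels decide, since protein cysteines may do the reducing. Give both lines vehicle, prodrug, free cisplatin, free ligand and cisplatin plus ligand at matched doses. Cisplatin needs no reduction, so be suspicious if it works in the knockout where a prodrug fails. Then measure total cellular platinum for uptake, and intact prodrug and freed ligand by LC-MS for release. Pass compounds that lose their effect while both measures stay comparable between lines and the assay has headroom.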